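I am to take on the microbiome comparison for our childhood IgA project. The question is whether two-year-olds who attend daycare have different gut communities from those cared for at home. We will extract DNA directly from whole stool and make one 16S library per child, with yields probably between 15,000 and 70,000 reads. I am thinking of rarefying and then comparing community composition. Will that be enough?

These counts will come from unsorted stool, with a single library representing each child. Sorted IgA work is different because its index combines two fractions, and the overall profile varies with their raw read imbalance even after rarefying. There I would record the imbalance and fit models with and without it. Here I have no pair from which to calculate one, just ordinary variation in library size. I'll rarefy to a common depth, calculate Bray–Curtis dissimilarities, and test daycare attendance by PERMANOVA, allowing for batch and checking dispersion as usual.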